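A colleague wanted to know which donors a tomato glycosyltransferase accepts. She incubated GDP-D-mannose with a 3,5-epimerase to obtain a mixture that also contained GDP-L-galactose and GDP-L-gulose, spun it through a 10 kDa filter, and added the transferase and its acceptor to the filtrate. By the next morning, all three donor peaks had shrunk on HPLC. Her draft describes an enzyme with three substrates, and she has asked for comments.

Three peaks can fall because three donors are used, or because one is used and the others turn into it. Epimerase activity can survive ultrafiltration, and a trace can keep refilling the true substrate overnight. So far, she can claim at most that one or more components are accepted.

She should first add fresh GDP-D-mannose to the filtrate, without transferase, and look for epimerisation over the same overnight period. The addition is essential, because an equilibrium mixture looks identical with or without epimerase. If activity remains, she should remove it another way, check that the donors survive, and retest. Evidence for such carryover comes from one system, so her own filtrate must settle the matter.

Next she should identify the products, beginning with early samples. One product from three falling peaks suggests interconversion, provided that products do not comigrate. She should also offer GDP-D-mannose that has never met epimerase, then each purified isomer, balancing donor loss against product and using a control without transferase. A donor belongs in her paper only when interconversion cannot explain its conversion.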